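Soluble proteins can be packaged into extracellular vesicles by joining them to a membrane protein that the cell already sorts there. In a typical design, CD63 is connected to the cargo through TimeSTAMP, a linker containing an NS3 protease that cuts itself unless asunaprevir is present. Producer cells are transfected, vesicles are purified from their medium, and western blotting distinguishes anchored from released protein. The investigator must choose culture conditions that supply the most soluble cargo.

Leave asunaprevir out of the entire preparation, and harvest after about 48 hours. Cleavage appears sufficiently slow that some fusion enters vesicles before being cut. Protecting the linker during loading is counterproductive, because it remains almost entirely intact despite subsequent washing and prolonged incubation. The cleaved fraction should therefore be regarded as fixed at isolation.

Compare preparations by the free cargo band at equal particle numbers. Where more is required, consider a DnaB mini-intein linker with the C1A and S155D substitutions. Evidence beyond CD63 and Cre is lacking, so check each new construct before and after a day at 37 °C.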